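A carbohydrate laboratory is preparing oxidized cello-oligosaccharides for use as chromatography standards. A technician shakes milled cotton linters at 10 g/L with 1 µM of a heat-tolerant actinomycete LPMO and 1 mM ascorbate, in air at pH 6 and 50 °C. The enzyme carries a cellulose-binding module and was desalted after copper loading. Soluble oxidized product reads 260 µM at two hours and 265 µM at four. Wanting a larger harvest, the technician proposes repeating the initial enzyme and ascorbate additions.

**Question 1. Do the readings show that more ascorbate is needed?**

They do not. The two readings establish a plateau, but they do not identify its cause. One cleavage takes roughly one ascorbate, and the ratio of product to starting ascorbate is 265/1,000, or about a quarter. A ratio approaching one would point to exhaustion. Actual consumption is higher than this estimate, since side reactions use ascorbate and some oxidized sites stay on the cotton. Even so, enough reducing power can survive four hours of warm shaking to support a new dose of enzyme.

**Question 2. Why might the proposal give a smaller harvest than adding enzyme by itself?**

An LPMO can lose activity far below its melting temperature, probably by oxidative self-damage, before either reductant or substrate runs short. Adding ascorbate on top of what remains probably produces excess hydrogen peroxide and shortens the working life of the replacement. This explanation is inferred, and experience is limited to a few enzymes on microcrystalline cellulose, so the effect needs checking on linters.

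**Question 3. How should the technician choose the addition?**

The technician should resuspend the stalled mixture and take five equal samples. One remains unsupplemented. The other four receive 1 µM fresh copper-loaded LPMO, 1 mM ascorbate, both together, or 10 g/L linters with 1 mM ascorbate.

All five are incubated as before for about 20 hours and filtered. The filtrates are digested with endoglucanase, and the oxidized dimers and trimers are quantified chromatographically. For each treatment, the calculation is:

Gain = measured concentration × (volume after addition / volume before addition) − control concentration.

A gain from LPMO alone, with none from the two enzyme-free treatments, shows that inactivation stopped the reaction. The preparation should then receive just LPMO, unless LPMO with ascorbate gives a larger gain. The comparison must be repeated before further additions, as continued production will eventually drain the reductant.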